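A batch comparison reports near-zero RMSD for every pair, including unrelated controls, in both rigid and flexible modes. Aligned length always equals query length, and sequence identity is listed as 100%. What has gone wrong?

Each structure is almost certainly being compared with itself or a copy of itself. Unrelated proteins cannot give 100% identity over the full length, so the fault is in the inputs or result handling, and changing alignment settings won't help.

Run one unrelated pair by hand, outside the batch, using explicit paths and proteins of clearly different lengths. If the result is sensible, the batch script is responsible. If it is still perfect, inspect the files themselves. These are the likely causes, in order:

1. The query is passed as both arguments. A repeated variable or loop index would explain why aligned length always follows the query. Print the exact command for each pair and correct the target argument.
2. One structure overwrites the other. Both may be written to the same temporary filename or loaded under the same object name or cache key. Give them distinct names, and give each parallel job its own directory.
3. The parser keeps only the best hit. If the queries are also in the target library, that will be the self match. Check the raw output, then select rows by both query and target identifiers.
4. The prepared target files contain the query's coordinates. Compare their sequences and residue counts, since filenames and headers can differ even when the atoms are identical, and regenerate them from the originals.

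If the cause is still unclear, log the path, chain length and first few coordinates of both structures immediately before the alignment call, then work backwards to where they become identical.

Discard the current results and clear any cache before rerunning. Keep three controls in every batch: a self pair that should give zero RMSD, a known homologous pair, and an unrelated pair. Judge the last by identity, coverage and significance, because a short or heavily twisted alignment can have a modest RMSD even between unrelated proteins.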